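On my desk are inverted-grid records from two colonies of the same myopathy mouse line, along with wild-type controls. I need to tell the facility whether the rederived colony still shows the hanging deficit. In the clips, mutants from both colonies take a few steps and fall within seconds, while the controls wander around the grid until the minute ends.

I would distrust this test if mutants were lasting as long as controls, since immobility, hooked hind paws and a wrapped tail can disguise weakness. That would call for scoring their holds and trying a thin rod. These mutants drop almost at once, so nothing is masking their deficit and the grid is enough. I will compare each colony with its controls by a log-rank test, using one latency per mouse and censoring completed minutes. If that confirms the clips, I will report that the rederived colony retains its hanging impairment.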